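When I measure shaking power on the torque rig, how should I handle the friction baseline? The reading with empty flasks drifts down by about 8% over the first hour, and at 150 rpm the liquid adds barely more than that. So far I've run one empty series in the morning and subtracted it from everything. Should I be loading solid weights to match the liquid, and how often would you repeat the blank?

Yes, use solid weights, and replace the morning blank with blanks that bracket each measurement. Bearing friction depends on load, so empty flasks give the wrong baseline, and with drift as large as your signal, I wouldn't trust the existing 150 rpm values.

The drift is most likely the bearings and grease warming up. For the next series:

- Run the loaded rig for 60 to 90 minutes, until the change over ten minutes is below about 5% of the liquid signal.
- Match the liquid mass with weights fixed firmly in the same positions, at about the same height.
- At each speed, run blank, liquid, blank, averaging for one to two minutes after settling. Subtract the blank interpolated to the time of the liquid reading, and repeat three times.
- Keep stops short and equal, since the bearings cool during swaps.

If the bracketing blanks agree to within about a tenth of the liquid signal, you can relax to one every 20 to 30 minutes. If they keep wandering, log bearing temperature and check the sensor zero at rest to separate friction from electronic drift.

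Should 150 rpm remain too noisy, add more flasks at the same fill to increase the signal. Flasks containing the same mass of set agar make handy blanks, as they match air drag too.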